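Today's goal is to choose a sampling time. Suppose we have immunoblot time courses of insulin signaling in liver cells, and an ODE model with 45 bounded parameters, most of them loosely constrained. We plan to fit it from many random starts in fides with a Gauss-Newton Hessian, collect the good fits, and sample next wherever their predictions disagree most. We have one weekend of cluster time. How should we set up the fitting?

Your sampling time depends on how many good fits you collect, because with too few you may never see where they disagree.

Since integration dominates the cost, you'll be tempted to solve each trust-region subproblem exactly. But for models like ours in fides with Gauss-Newton, that usually buys fewer successful starts per gradient evaluation than the two-dimensional solver does. This solver takes the bound-scaled gradient ĝ and Hessian approximation H, orthonormalizes ĝ and the Newton direction −H⁺ĝ into Q, and minimizes ĝᵀQq + ½qᵀQᵀHQq within the trust radius. Expect it to win on roughly three models in four.

Labs differ in what they find here, so begin your weekend by giving both solvers the same hundred starts and settings. Count the runs ending within two negative log-likelihood units of the best fit from either, and compare those counts both raw and divided by gradient evaluations. Unless the exact solver is clearly ahead, spend the remaining time on the two-dimensional one, and choose your sampling time from the pooled good fits.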